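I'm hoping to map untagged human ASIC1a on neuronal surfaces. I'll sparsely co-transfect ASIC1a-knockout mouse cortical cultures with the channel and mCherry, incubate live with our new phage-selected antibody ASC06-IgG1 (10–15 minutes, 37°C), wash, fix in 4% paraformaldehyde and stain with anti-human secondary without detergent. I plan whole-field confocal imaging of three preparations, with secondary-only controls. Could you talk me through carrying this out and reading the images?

The first question is whether the new antibody binds anything besides ASIC1a. Secondary-only coverslips cannot answer that, but sparse transfection of knockout cultures supplies the necessary control in every field. Untransfected neurons receive both antibodies and lack the target, so off-target binding strong enough to mislead would appear on them too. An occasional stained, mCherry-negative cell may simply have taken up only the channel plasmid.

The second question is whether live labelling moves the channel. A bivalent IgG at 37°C can promote clustering and uptake. Over 10–15 minutes this may sharpen puncta or remove some signal, but is unlikely to rearrange the distribution across soma and dendrites, particularly as the secondary is added after fixation. Claims about native cluster size would need comparison with a Fab or cold labelling.

Paraformaldehyde can also make membranes slightly leaky. That matters little here, because free primary is washed away while the cells are intact, leaving the intracellular channel pool essentially unlabelled.

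The plan should therefore give a valid surface map. Apply the antibody in warm medium held near pH 7.4, wash gently, fix promptly for about 10–15 minutes, then block and stain without detergent, using a cross-adsorbed secondary spectrally separated from mCherry. Choose fields by mCherry, and collect sequential-channel z-stacks at fixed, unsaturated settings, including untransfected neighbours. Expect an outline around transfected somata in single sections and somewhat punctate staining along their dendrites, with neighbours near background. Measure intensity within slightly expanded mCherry masks and subtract the signal from comparable untransfected regions. That contrast supports specific labelling of surface human ASIC1a, with the map describing the expressed channel, whose abundance may exceed native levels.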